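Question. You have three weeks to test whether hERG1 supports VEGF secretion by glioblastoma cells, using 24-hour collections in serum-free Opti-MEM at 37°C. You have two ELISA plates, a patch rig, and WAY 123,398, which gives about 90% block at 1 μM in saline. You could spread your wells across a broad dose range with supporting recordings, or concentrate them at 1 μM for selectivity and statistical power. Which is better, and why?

Model answer. The case for a single dose depends on a number obtained outside the conditions of the experiment. Such numbers describe a compound together with its solution. In another solution less of it may be active, possibly because some is bound or destroyed. Replication cannot correct this, because every replicate shares the shortfall.

The move from saline to Opti-MEM has just this effect on WAY 123,398, although the reason is not established. At 1 μM, block is much weaker within 15 minutes at 37°C, despite the absence of serum. The second design could thus deliver a very precise null from cells that retain much of their current.

Choose the dose range, and use the recordings to measure block by drug incubated in the assay medium. Prepare, for example, 1, 5, 10 and 40 μM in fresh saline, in medium incubated for 15 minutes, and in medium incubated with cells for 24 hours. Apply these and drug-free medium to clamped hERG1 cells, calculating block as 100 × (1 − current with drug / current without drug). Because high doses can affect related EAG channels, reserve ELISA wells for a line that has those but lacks hERG1, whose secretion should not change. Then ask whether VEGF per cell falls as block in medium rises, and accept a null only if block remains strong at 24 hours.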